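**Activate thermophilic spores with ethanol or heat, not both**

In *Geobacillus* and *Parageobacillus*, purifying spores with ethanol and then heat-activating them essentially abolishes germination in glucose or lactose, although either treatment alone activates them. Ethanol, routinely used to kill vegetative cells, is itself an activation step. After both treatments, it is unsafe to conclude that a strain cannot respond to the sugar.

Sporulate in liquid TYE at 55 °C and 250 rpm for four days. Harvesting at one or two days, or sporulating at 50 or 60 °C, compromises the sugar response of ethanol-purified *Geobacillus*; harvesting at seven days impairs only its lactose response. Pellet at 3345 × g for 20 min at 4 °C, then choose one route. For ethanol activation, wash once with water, hold in 50% ethanol for 1 h at 25 °C, and wash four times with water. Do not add Tween washes, which make ethanol activation unreliable. For heat activation, wash four times with water, heat at 100 °C for 30 min, and chill on ice for 15 min. Both routes give comparable, though not always complete, germination.

Incubate spores at OD600 0.4–0.6 in 25 mM HEPES, pH 7.4, with 100 mM glucose or lactose for 4 h at 55 °C. Score 100–150 spores from each of three preparations by phase contrast, counting dark and grey spores as germinated.

One possible explanation is that ethanol alters the inner membrane or germination proteins, leaving the germination machinery sensitive to heat. The combination might instead deepen dormancy or delay the response. Using one activation works in any of these cases.

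If your system differs, heat half of an ethanol-purified stock and assay both halves, keeping the heat step only if germination is good and no lower. If neither half responds, try heated water-washed spores, review sporulation conditions, and plate on rich agar before concluding that the spores are dead.

The failure occurs in *P. thermoglucosidasius* DSM 2542, *G. thermodenitrificans* DSM 465 and *G. stearothermophilus* ATCC 12980. Heat does not block germination of spores purified with water or Tween alone. Ethanol followed by water washes preserves viability and remains suitable for measuring 3-log heat-kill times by plate count. Milder heat, other ethanol doses, reversed order, longer assays, and other strains or sporulation media are untested, so treat the combination there as a risk rather than a certain failure.

By default, activate once: leave ethanol-purified spores unheated, and reserve heat activation for water-washed spores.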